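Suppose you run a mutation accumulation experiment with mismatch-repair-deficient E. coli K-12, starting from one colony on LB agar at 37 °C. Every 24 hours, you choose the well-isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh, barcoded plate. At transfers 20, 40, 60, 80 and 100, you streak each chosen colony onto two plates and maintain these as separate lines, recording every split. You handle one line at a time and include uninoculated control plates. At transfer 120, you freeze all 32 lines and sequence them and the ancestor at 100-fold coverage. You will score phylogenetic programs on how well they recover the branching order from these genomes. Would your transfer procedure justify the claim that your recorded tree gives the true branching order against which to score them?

My recorded tree is true if the cells descended from one another in the order my records say, so I care most about what happens at a split. A well-isolated colony normally grows from one cell, and both new plates receive descendants of that founder. The colony will contain genetic variants, especially without mismatch repair, but whichever cells found the two daughter lines, their common ancestor lived within that colony. That is where my tree puts the fork.

Occasionally a colony will grow from two cells that landed together. Could that preserve older lineages which later sort into the wrong branches? To change the branching order, the mixture would have to persist from one split to the next, through twenty successive streakings. A single founding by one cell anywhere in that interval ends it, so I consider the risk negligible.

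A swapped plate or a colony from another line would be more serious, because my records would then give the wrong parent. Uninoculated controls can reveal contaminated media or general handling problems, though they cannot detect swaps. My protection there is that I handle one line at a time, use barcoded plates and record every split. A stray cell would also have to produce the very colony nearest my mark. I cannot make human error impossible, but I see no particular route for it that this procedure leaves open.

The high mutation rate will produce some identical changes in separate lines, particularly in repetitive sequence, and selection during colony growth may favor others despite my picking by position. These could mislead a program, but they cannot alter which colony came from which. The same holds for sequencing errors. My reference comes from the transfers, independently of the genomes, so coping with misleading characters is part of what I am scoring.

I am therefore highly confident that the procedure justifies the claim. I would run it as described and score the programs against the recorded branching order of the 32 lines.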